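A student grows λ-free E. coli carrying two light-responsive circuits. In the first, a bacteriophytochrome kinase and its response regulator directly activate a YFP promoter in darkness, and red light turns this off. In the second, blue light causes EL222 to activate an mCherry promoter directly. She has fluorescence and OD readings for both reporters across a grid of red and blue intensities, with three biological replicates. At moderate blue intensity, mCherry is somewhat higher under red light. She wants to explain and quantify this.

Question 1. Which explanation should she start with?

Answer. She should start with ordinary competition for expression resources. A rise in the partner under red light would raise another suspicion if the red circuit used a λ cI inverter. In that design, cI is high when the output is off and can depress a circuit with no designed cI target. Here both promoters are driven directly, and the cells have no source of cI. Red light simply stops YFP production, so the higher mCherry occurs under the lighter protein load, just as burden predicts.

Question 2. How should she quantify the effect?

Answer. She first subtracts the medium blank from OD and fluorescence, divides fluorescence by OD, and removes the autofluorescence per OD of reporter-free cells. She then chooses a blue intensity that gives clear mCherry expression while leaving YFP strongly expressed without red, since strong blue can also trigger a bacteriophytochrome. Calling the corrected mCherry value P, she calculates R = P(YFP on)/P(YFP off) for each replicate at comparable culture densities. In her system, that is the value without red divided by the value with saturating red. She reports the mean and spread of R, with 1 − R as the fractional loss associated with making YFP. Finally, she plots P against YFP across the red intensities, where burden predicts a downward trend.

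Question 3. How can she confirm the explanation and act on it?

Answer. She can delete the YFP coding sequence, keep the sensor, and repeat the measurement. If YFP production is responsible, mCherry should stay near its higher level with or without red. Any remaining dependence would call for checking effects of the lamp or sensor. She needs no inverter-free comparison, because her strain already has no inverter. If the loss is too large for her purpose, she can weaken YFP translation or lower its plasmid copy number and measure R again.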